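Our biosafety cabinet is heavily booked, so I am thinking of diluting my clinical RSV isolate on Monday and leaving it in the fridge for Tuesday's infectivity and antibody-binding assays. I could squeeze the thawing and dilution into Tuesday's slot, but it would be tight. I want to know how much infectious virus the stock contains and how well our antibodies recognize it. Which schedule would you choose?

I would choose Tuesday. Many clinical RSV isolates lose infectivity in the cold. In a sensitive one, a day in suspension at 4 °C takes away essentially all infectivity and over half of the prefusion F signal. Total F stays the same, so an antibody that binds both conformations would reveal nothing wrong. When such an isolate has to wait a day, it belongs at 20 °C, which largely preserves infectivity and partly preserves prefusion F. Since you can avoid the wait, leave the stock frozen on Monday, then thaw, dilute and assay it in Tuesday's slot.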